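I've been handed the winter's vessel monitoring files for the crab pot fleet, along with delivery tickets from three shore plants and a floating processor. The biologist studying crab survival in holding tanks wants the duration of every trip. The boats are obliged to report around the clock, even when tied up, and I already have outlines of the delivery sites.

I can't assume every delivery left a position. One silent unloading would make my outlines join two trips, and flagging it gives me neither duration. I'll take each gap and subtract (d1 + d2)/v, the distances to the site before and after divided by transit speed. If a boat went quiet inbound and resurfaced outbound with time left to unload, I'll split there. Each site, including the processor, needs thresholds tuned on known deliveries. I'll corroborate with tickets, then set arrivals and departures by travel time to and from the berth.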